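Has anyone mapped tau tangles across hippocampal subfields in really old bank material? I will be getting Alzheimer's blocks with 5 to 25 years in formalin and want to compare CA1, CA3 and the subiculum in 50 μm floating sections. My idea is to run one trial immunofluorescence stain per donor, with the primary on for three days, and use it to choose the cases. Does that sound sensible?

That screen could reject perfectly usable donors. In human hippocampus fixed for years, some antibody and sample combinations give only dim or shallow signal after 72 hours, yet improve with more rounds of primary, without any retrieval or clearing.

Do start with one round, since many antibodies need no more at 50 μm, and your tau antibody may be among them. For any weak case, take three neighboring sections. Give the first one round, give the second three, and omit the primary from the third. A round means 72 hours at 4 °C in freshly diluted antibody at your standard concentration, in PBS with 0.3% Triton X-100 and 2% horse serum. Wash and add secondary once the rounds are finished. The benefit may come from the added time as opposed to the new antibody, but you needn't resolve that to choose a schedule.

Lock the confocal settings and look at the top and middle of each section. If tangles are easier to distinguish from background after three rounds, keep the donor and use three. If not, move to retrieval or a second tau antibody.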